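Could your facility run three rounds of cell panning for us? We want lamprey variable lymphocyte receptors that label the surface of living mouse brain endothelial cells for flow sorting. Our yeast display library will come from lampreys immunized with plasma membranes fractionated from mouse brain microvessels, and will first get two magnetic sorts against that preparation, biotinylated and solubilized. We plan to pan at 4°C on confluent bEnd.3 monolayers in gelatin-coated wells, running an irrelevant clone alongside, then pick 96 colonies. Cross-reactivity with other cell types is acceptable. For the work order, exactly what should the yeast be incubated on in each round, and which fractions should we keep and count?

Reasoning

Ordinarily I would expect yeast retained on a washed, living monolayer to be surface binders. Working at 4°C limits internalization, the irrelevant clone measures stickiness, and acceptable cross-reactivity removes any need to subtract on another cell type. Cultured bEnd.3 cells lose some brain markers, but that mainly narrows the repertoire.

Could panning enrich beautifully and still yield clones that fail in flow? Brain microvessels are wrapped in basement membrane, which can carry over into a plasma membrane fraction. The lampreys probably saw matrix proteins, and sorting against the same preparation could preserve those binders. Confluent bEnd.3 cells then deposit their own matrix, accessible at gaps and wherever cells retract during cold washes. Multivalent yeast could hold on well there, yet their targets would largely stay behind when cells are suspended. The irrelevant clone would miss this because the binding is specific, and gelatin alone would not remove laminin or fibronectin binders.

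Since matrix could be favored at every stage, I consider this a substantial risk, although I can't predict its share of the 96 colonies. Subtraction may cost some useful clones, but that seems worthwhile for a sorting reagent.

For all three rounds, I would specify incubating induced yeast at 4°C first on blocked, decellularized matrix from confluent bEnd.3 cultures grown in matching gelatin-coated wells. Keep the unbound yeast and transfer them onto live, intact monolayers at 4°C. Discard the washes, then recover and regrow the bound yeast. Plate counts of the input, matrix-bound, transferred and monolayer-bound fractions for both library and irrelevant clone, carrying forward only the library's monolayer-bound fraction. Pick the 96 colonies from that fraction after round three, and accept clones only if they bind viable, nonenzymatically detached cells in suspension.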